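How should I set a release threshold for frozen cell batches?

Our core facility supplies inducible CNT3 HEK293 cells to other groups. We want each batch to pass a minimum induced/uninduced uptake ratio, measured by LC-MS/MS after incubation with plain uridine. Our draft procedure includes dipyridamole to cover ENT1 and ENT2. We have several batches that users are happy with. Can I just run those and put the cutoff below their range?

Known-good batches are the right basis, but settle the inhibitor first, because the cutoff only applies to the conditions that produced it. With unlabelled uridine, dipyridamole can give the biggest absolute difference and still cut the ratio by about half. It raises the control, perhaps by holding in the cells' own uridine, which LC-MS/MS also measures. That leaves less room between a working batch and a failed one.

Take one good batch and measure induced and uninduced uptake of 10 µM uridine over 10 minutes. Compare buffer without inhibitor, 50 nM nitrobenzylthioinosine and 5 µM dipyridamole, each with substrate-free blanks. Select the widest reproducible ratio. Nitrobenzylthioinosine is the likely choice, but the evidence comes from one cell system, so check it in yours.

A raised blank points to endogenous uridine. Record blanks without subtracting them, since they can make up half the control and subtraction makes ratios erratic.

Then run your good batches on several days under the chosen condition and set the cutoff from their spread. A switch to gemcitabine would need a new inhibitor comparison and threshold.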